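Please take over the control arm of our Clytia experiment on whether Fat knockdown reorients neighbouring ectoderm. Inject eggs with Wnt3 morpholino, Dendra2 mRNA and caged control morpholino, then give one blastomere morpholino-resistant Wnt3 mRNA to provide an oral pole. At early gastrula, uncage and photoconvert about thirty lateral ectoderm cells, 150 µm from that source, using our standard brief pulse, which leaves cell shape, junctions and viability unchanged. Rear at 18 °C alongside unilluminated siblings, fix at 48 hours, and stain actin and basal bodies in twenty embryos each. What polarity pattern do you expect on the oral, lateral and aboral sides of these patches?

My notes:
The control morpholino has no target, so any local reorientation would have to come from the handling or from how these embryos develop. The light pulse is my first candidate, since a wound could redirect nearby cells. But it leaves shape, junctions and viability unchanged, and neither red Dendra2 nor the released cage gives me a plausible directional signal.

Will the oral cue last until 48 hours? The injected Wnt3 mRNA will decay while the morpholino continues to suppress endogenous translation. However, Wnt3 supplies its orienting information early, and polarity is then passed on and maintained through interactions between neighbouring cells. A fading source shouldn't reverse that alignment. The same coupling makes 150 µm a reasonable distance, since the ligand needn't reach every cell. Any incomplete rescue would also appear in unilluminated siblings, with no reason to centre on the patch.

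The patch won't keep its original outline either. Its thirty cells will divide and intercalate as the embryo elongates, so I may recover a stretched, ragged group. That changes where I draw its borders, but labelled and unlabelled cells have the same polarity machinery and should stay aligned as they exchange neighbours. Division will share out the red protein, though it is stable and these unfed larvae add little mass, so I expect to find the cells again.

My forecast is the same orally directed polarity on all three sides, with basal bodies displaced towards the oral edge of each actin-outlined cell. Cells on the oral side will therefore point away from the patch, lateral cells will point along its flanks, and aboral cells will point towards it, simply because it lies between them and the rescued pole. The field should continue straight through the patch and match the siblings, without systematic convergence, divergence or swirling. I'm fairly confident of this and will run the arm as written.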